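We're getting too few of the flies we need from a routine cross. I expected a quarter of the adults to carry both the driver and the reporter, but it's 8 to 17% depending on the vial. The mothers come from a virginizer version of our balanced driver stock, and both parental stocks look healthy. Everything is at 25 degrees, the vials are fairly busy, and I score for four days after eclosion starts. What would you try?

I would thin the cultures and score until eclosion finishes. Crowding penalises slower genotypes, and a four-day window then misses them, which fits the variation between vials.

1. Test crowding and delay first. Use about five virgins and three males per vial, flip every two days, and count every class daily for eight days, stopping before the next generation emerges. If your class catches up late or recovers in sparse vials, you have the fix.
2. Check the virginizer. If it uses heat-shock hid on the Y, an incomplete shock leaves males that mate with your mothers. Hold some females alone and look for larvae. If any appear, shock for two hours in a 37 degree water bath on two consecutive larval days, or collect virgins by hand.
3. Consider toxicity from expression. Healthy parents do not exclude it, because only the progeny express the reporter. Look for dead pupae and a deficit that persists in sparse vials. With GAL4, try 18 to 22 degrees or another reporter insertion.

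Cross the driver to your background strain alongside, to see whether the driver chromosome alone is underrepresented. Meanwhile, doubling the number of vials should cover your needs.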